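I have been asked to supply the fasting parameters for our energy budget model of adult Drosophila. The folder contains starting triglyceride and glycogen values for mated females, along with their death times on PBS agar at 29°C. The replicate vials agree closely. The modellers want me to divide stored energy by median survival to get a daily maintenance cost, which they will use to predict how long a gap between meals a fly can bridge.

That division assumes the flies died when their fuel ran out. But PBS is mostly sodium chloride, with no trace metals, and flies on it can die days before their reserves require, especially females. I could overstate the daily cost and understate the gap they can bridge. Agreement between vials is no help, since they all share the medium.

I need new curves on the mineral base of the holidic diet. For one litre, I will autoclave 20 g agar in about 850 mL purified water and cool it to about 60°C. Next comes 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. From separate stocks I will add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then make up to volume and pour. Sugars, amino acids, lipids, nucleic acid precursors and vitamins stay out. These amounts are from memory, so I should verify them first.

I will keep 15 mated females per vial at 29°C and 65% humidity, transfer them every second day and count deaths twice daily. I should allow about ten days, though that is an upper range and the median will probably be shorter.

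The evidence is thin and the mechanism unsettled, so I cannot just rescale the old numbers. I will run PBS agar and water agar alongside, plus pH-matched mineral medium without acetic acid, which supplies about 10 kcal/L. If the calorie-free media give different times, the shorter ones reflect more than reserves.

After a pilot curve, I will set aside dissection vials through at least day seven, to catch the late fall in oenocyte lipid. Finally, I will measure triglyceride and glycogen near death and subtract what remains. The modellers will get a cost based on energy actually spent, labelled with medium, strain, sex and temperature.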